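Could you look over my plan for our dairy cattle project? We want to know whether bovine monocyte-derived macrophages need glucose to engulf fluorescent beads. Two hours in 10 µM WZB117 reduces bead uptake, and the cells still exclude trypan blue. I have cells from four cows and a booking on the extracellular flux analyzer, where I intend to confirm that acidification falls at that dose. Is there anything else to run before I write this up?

Yes, measure oxygen consumption (OCR) alongside acidification (ECAR) across doses. In activated human CD4+ T cells, WZB117 depresses respiration from 1 µM but needs about 100 µM to stop glycolysis. Your living macrophages could therefore be respiring poorly. Findings differ between labs, so establish your own bovine thresholds.

Take baselines in glucose-free medium with glutamine. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and record for 25 minutes. This interval matters most, because blocked import cannot explain an OCR fall without glucose present. Then add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to verify that acidification is glycolytic.

Inhibition is 1 − (ECAR rise with drug/ECAR rise with vehicle). Retained respiration is OCR just before glucose over baseline, divided by vehicle's ratio. Require strong inhibition with respiration and viability inside vehicle variation across cows, then recheck after two hours in your bead medium.

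Quite possibly no dose will pass. In that case, report the drug as inhibiting both pathways, and measure bead uptake after glucose withdrawal and add-back.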